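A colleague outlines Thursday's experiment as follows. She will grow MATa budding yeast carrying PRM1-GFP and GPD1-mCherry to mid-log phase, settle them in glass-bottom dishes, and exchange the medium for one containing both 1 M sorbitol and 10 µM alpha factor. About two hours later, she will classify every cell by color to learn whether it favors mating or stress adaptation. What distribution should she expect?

She should expect about a third of her cells to be dead. Death can produce spurious red fluorescence, so some could pass for cells favoring stress adaptation. I recommend 0.75 M KCl with the same simultaneous pheromone dose. This recipe, different in both chemistry and osmotic strength, gives about fivefold less death. She should stain with 0.01% methylene blue before treatment and at two hours, and exclude blue cells. She should also image identically treated, unstained, reporter-free cells to reveal false red signal, then classify only the survivors.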